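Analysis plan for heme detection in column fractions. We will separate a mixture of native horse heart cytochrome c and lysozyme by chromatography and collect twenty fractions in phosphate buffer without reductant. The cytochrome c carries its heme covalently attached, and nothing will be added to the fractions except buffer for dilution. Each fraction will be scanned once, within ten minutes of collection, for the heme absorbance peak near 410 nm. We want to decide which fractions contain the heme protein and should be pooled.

One scan per fraction is sufficient for this purpose.

Early scans give false negatives when a protein must first take up added heme and its signal develops slowly. This happens with purified Shewanella oneidensis HtpA mixed with hemin. Its peak near 412 nm needs more than four hours without reductant, and it develops faster and further with 5 mM dithiothreitol (DTT). For that reason, a suspected carrier that looks negative just after hemin addition is followed for six hours, with and without DTT, against controls of the same age.

Our measurement contains no uptake step. The heme is already bonded to cytochrome c when it enters the column, and it absorbs strongly whether its iron is oxidized or reduced. The signal is therefore present as soon as a fraction is collected, regardless of why HtpA is slow.

The analysis will proceed as follows.

1. We will blank the spectrophotometer with the buffer in which the fractions elute.
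2. We will scan each fraction from 250 to 600 nm, covering both the protein band at 280 nm and the heme band.
3. Any fraction that exceeds the instrument's linear range will be diluted in buffer, and its reading will be multiplied by the dilution factor.
4. A fraction will count as heme-containing if it shows a distinct peak near 410 nm above baseline noise. A fraction without that peak will be recorded as having no detectable cytochrome c.
5. We will plot absorbance at 410 nm and 280 nm against fraction number. A fall in the ratio of the first to the second will indicate overlap with lysozyme, which has no heme.

We will pool the adjacent heme-containing fractions with a high, steady ratio on the day of the run, using these single readings.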